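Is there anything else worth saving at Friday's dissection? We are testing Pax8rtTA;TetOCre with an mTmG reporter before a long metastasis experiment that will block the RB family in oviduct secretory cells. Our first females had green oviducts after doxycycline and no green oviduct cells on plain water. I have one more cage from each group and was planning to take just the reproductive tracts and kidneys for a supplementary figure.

Save the thymus, particularly from the plain-water cage. Your list covers where Pax8 is expressed, but it should also cover where your mutation is dangerous. Thymic epithelium recombines in this line without any doxycycline, even though the oviduct stays off. Block the RB family there and the thymus can grow until the mice cannot breathe, well before widespread metastasis.

Stain sections for EpCAM and report the percentage of epithelial cells that are green. The leak is not widely documented, so check yours. If it is present, run a small, closely monitored pilot of the cancer genotype first.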